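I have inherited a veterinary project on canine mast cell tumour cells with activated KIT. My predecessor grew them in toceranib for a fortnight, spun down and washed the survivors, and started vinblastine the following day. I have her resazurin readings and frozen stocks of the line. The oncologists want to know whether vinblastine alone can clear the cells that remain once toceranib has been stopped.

I cannot say "alone" yet, because washing may have left KIT inhibited. I have no evidence either way for these cells. I'll repeat her wash and follow phospho/total KIT for about two weeks, including her dosing and readout times, against untreated and continuously treated cultures. As soon as KIT recovers, I'll test vinblastine with and without toceranib and recheck tolerance, since waiting could erase the state I am studying. Meanwhile, I'll describe her readings as responses in toceranib-free medium, with KIT activity unverified.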